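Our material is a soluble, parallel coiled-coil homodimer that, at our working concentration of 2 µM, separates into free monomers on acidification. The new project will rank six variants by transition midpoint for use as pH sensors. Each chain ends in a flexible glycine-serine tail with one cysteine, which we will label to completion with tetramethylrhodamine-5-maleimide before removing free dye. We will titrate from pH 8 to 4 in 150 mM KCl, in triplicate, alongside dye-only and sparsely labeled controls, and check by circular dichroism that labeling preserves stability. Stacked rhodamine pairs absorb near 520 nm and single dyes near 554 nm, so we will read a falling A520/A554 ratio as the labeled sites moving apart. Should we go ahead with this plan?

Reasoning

Rhodamine stacking needs two dyes to touch, so does this dimer bring them close enough? The helices are parallel, which puts both cysteines at the same end, and the flexible tails let the dyes find a face-to-face orientation. One partner confined within about three nanometers has an effective concentration on the order of ten millimolar, enough for substantial stacking. Complete labeling means essentially every dimer carries a pair.

Will the dyes really separate on acidification? If the chains merely loosened while staying associated, the tails could let the pair remain stacked. Here, though, they become free monomers with one dye each. The partner concentration then falls from millimolar to about 2 µM, far below where tetramethylrhodamine associates appreciably. The ratio should fall clearly. Absorbance should be roughly 0.1 to 0.2 in a one-centimeter cuvette, which is comfortably measurable.

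Could acid change the spectrum by itself? Tetramethylrhodamine's dimethylamino groups do not protonate in this range, and its carboxyl group titrates mostly below pH 4, with only a small spectral effect. The maleimide linkage also tolerates mild acid. Any residual response to pH or the nearby peptide would appear in the dye-only and sparsely labeled controls.

That leaves the possibility that the reporter shifts the transition it measures. Stacking is favorable, so it could stabilize the dimer and move the midpoint to lower pH. But all six variants carry the same dye on a flexible tail, so the energetic contribution should be similar across them, and the circular dichroism comparison already tests whether labeling changes stability enough to matter. Triplicates will show which midpoints are too close to distinguish.

Yes, go ahead as planned. I am confident that a falling A520/A554 ratio will report separation of the labeled ends, and that the titrations will give a sound ranking of the six variants at your working concentration.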